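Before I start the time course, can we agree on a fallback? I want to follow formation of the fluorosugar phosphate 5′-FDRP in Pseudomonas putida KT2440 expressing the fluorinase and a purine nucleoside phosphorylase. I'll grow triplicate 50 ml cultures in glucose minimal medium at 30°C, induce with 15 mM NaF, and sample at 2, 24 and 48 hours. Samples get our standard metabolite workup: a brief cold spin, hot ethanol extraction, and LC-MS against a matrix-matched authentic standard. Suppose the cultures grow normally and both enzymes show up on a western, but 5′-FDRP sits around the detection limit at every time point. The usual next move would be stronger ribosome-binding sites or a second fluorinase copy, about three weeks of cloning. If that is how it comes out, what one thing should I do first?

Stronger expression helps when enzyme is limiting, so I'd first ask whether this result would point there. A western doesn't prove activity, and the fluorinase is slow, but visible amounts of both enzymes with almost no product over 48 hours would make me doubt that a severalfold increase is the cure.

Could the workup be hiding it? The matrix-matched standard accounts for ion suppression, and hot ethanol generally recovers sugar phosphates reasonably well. Both reassurances, however, apply only to material that is in the pellet. The phosphate's charge should hold it there while membranes are intact, and your only evidence for that after two days in 15 mM fluoride would be normal growth. Optical density can keep rising while a minority of cells leak, and whatever they release could accumulate in the liquid you pour off.

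That makes escape possible, without showing that it happens or that it matters. The size of the effect is something only an experiment can reveal, and the data are still sparse. Under these conditions, most 5′-FDRP is found in the medium, with barely any in the cells. Fluoride also increases membrane damage despite normal growth, although whether the product leaves by that route or through an exporter is unresolved.

So the first thing I'd do is run the supernatants for 5′-FDRP itself. Save them at every time point, and calibrate in spent medium down to submicromolar levels. Multiply each concentration by its fraction's volume and compare medium and pellet for the same amount of culture, since a dilute supernatant can still hold most of the product. I expect you to find it there, and checking takes about a day against three weeks of cloning.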